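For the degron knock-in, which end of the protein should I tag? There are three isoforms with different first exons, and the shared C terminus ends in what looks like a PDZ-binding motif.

I'd tag neither end, and put the degron internally in a region shared by all three isoforms. PDZ-binding motifs usually need a free C terminus, so a tag there could disrupt binding or localisation, while an N-terminal tag would catch only one isoform.

In order of preference, I would try these positions:

1. Use a poorly conserved, predicted disordered stretch in a shared exon, chosen from an alignment and AlphaFold. The region upstream of the motif often suits, provided you leave the last 20 to 30 residues intact. Add flexible linkers of 5 to 10 residues on each side and stay clear of splice sites.
2. Tag an N terminus if only one isoform matters in your cells, checking first for a signal peptide or lipidation site. Tagging all three works but takes successive edits.
3. Tag the C terminus only if you can show the motif is dispensable. Repeating the motif after the tag may preserve binding, but needs testing.

For a membrane protein, the degron must face the cytosol so TIR1 can reach it. If space looks tight, use the minimal degron with a small epitope instead of GFP.

Try two sites in parallel if you can, and check that homozygotes have normal behaviour and protein localisation without auxin before testing depletion.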